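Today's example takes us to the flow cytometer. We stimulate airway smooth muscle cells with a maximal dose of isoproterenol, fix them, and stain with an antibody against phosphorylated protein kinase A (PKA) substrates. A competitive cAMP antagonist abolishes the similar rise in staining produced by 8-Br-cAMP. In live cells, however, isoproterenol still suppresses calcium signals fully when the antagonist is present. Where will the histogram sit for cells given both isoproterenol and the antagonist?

Expect it between basal and fully stimulated. The calcium result tempts you to predict no change, but each readout has its own reserve. Calcium suppression may need only one small, saturated PKA pool, while your antibody sums many pools, just as a blot does. Using median fluorescence, calculate inhibition as 1 − (rise over basal with antagonist)/(rise over basal without it). This expectation rests on limited evidence from one cell type, so run full isoproterenol curves for both readouts, with and without antagonist, to check it in yours.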